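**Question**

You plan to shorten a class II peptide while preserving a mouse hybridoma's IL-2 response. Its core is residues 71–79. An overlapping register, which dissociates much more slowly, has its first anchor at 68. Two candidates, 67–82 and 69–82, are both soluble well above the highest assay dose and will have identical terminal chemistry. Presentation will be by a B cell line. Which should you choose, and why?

**Model answer**

The customary concern, that the longer peptide might precipitate, is answered by the stated solubility. What matters more is that the candidates offer one recognition site in different surroundings. Adjacent material can supply contacts or maintain a useful shape, so retaining the site does not guarantee retaining its activity. Similarly, a protein can bind a sugar on one carrier and miss it on another, possibly because access differs.

Here the core is the constant site, and residues 67 and 68, at P-4 and P-3, are the variable surroundings. Deleting them risks a higher EC50 and a lower plateau, making the epitope seem poorer than it is. The rival register's slow dissociation does not establish that it interferes.

Choose 67–82. Native residues beyond the conserved P-2 and P-1 contacts can contribute severalfold to potency, probably by stabilising MHC binding, and losing them can outweigh any relief from competition. Because this default rests mainly on one epitope, titrate the parent alongside peptides starting at 67, 68 and 69. Add a version with glycines at 67 and 68 to distinguish length from side chains, expecting only partial rescue if the flank behaves similarly. Adopt a shorter peptide only if it preserves EC50 and maximum across repeated experiments.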